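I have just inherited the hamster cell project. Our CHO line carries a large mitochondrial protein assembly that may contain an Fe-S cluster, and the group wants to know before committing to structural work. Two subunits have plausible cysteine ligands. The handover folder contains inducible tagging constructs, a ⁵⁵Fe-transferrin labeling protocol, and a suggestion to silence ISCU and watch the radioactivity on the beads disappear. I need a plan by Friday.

My first concern is what else silencing ISCU would do. The cells would behave as if short of iron, take up more label, and store it in mitochondria. That iron probably aggregates and could come down with my beads. If my signal is only about three times background, a tripled background would hide total cluster loss. I could get higher counts and abandon a real cluster. I cannot count on subtracting a matched control, since that is unvalidated, and even a known Fe-S bait could be contaminated.

So I will deplete the two candidate ligating subunits, making sure that every suspected site is covered. That should remove the binding sites without disturbing iron regulation.

The tag goes on a third subunit that has no ligands. An unrelated protein, targeted to mitochondria and tagged identically, will give me background. I will transfect twice, three days apart, add label from day three, induce on day four, and collect on day six.

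Before looking at the beads, I will count lysate ⁵⁵Fe per milligram of protein. If that differs much between conditions, I cannot trust the comparison. Then I will divide bead counts by input protein. I am looking for a signal above background that drops toward it after depletion. I also need blots of bait and partners, because the assembly might simply fall apart.

Next I will add back RNAi-resistant subunits, either wild type or with the cysteines substituted, and assay function and assembly. A failing mutant means something only if it is expressed and the wild type rescues.

At best, I can claim specific iron binding and a cysteine requirement. Cluster type must wait for spectroscopy or a structure.

The evidence behind my worry is slim, and other groups have had mixed outcomes. I will include a small ISCU pilot, counting lysate and control beads, to see how CHO cells behave.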